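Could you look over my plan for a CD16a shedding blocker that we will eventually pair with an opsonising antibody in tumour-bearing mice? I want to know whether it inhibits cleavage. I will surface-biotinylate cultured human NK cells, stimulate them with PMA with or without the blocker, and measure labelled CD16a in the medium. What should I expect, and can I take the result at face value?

Yes, you can. Active blockers get misjudged when people rely on tumour staining in Fcγ receptor-humanised mice, where the combination can lower surface CD16a despite preserving it on blood NK cells. You are measuring receptor released from cultured cells, which tests cleavage directly and involves no tumour tissue.

Treat the cells with 5 ng/mL PMA for 4 hours, with and without 10 μg/mL blocker. Expect an active blocker to reduce the labelled CD16a in the medium. If it does, conclude that it inhibits cleavage in these cells.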